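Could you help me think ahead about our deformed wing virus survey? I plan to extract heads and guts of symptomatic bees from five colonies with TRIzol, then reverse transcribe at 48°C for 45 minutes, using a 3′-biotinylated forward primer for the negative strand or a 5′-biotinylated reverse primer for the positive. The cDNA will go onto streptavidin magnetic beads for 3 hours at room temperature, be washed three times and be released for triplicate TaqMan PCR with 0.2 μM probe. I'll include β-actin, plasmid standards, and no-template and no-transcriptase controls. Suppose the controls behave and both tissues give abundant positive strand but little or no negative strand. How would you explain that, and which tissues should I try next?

My first thought is that abundant positive strand with little negative strand could mean virus is present without replicating much, perhaps swallowed or carried in from elsewhere. But that requires both assays to work, and their primers differ in an important way.

Reverse transcriptase extends from a free 3′ hydroxyl. The 5′-biotinylated reverse primer has one, so it will make biotinylated cDNA. A standard 3′ biotin blocks that end, so the forward primer can anneal to the negative strand and bind the beads, but cannot be extended. Any cDNA made by self-priming lacks biotin and should mostly wash away. I would expect nearly complete loss of signal, with any trace plausibly coming from carryover.

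The controls would miss this. Plasmid standards test the PCR, β-actin tests the RNA and its own reverse transcription, and the no-template and no-transcriptase controls would be blank anyway.

Could the negative strand simply be scarce? It is normally much less abundant than the positive, but heavily infected, symptomatic bees should contain enough for TaqMan detection, and both head and gut can support replication.

I would therefore attribute the result to the blocked primer and draw no conclusion about replication. Check the order sheet in case 3′ is a typo, and if it isn't, reorder the forward primer with a 5′ biotin. Validate it through reverse transcription, capture and PCR using dilutions of a short synthetic negative-strand RNA, with excess positive-strand RNA alone as a specificity control. Then repeat the heads and guts, where I expect the negative strand to appear. Thorax, wings and fat body are reasonable additions afterwards, but with the present primer they would look negative too.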